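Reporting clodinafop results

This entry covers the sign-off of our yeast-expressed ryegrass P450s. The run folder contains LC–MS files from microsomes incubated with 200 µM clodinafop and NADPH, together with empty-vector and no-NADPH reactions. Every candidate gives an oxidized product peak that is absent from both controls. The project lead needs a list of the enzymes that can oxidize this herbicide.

1. Check for candidates without product. Microsomes can miss clodinafop oxidation, so an unvalidated blank would need 24-hour whole-cell feeding before being called inactive. Every candidate here gave product, so no feeding is needed.
2. Confirm each peak by accurate mass and fragmentation, because nominal mass alone does not establish identity.
3. File both control traces with the results, since they show that the product depends on NADPH and the introduced P450.
4. List each confirmed enzyme as oxidizing clodinafop. The microsomal evidence is sufficient for that claim.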